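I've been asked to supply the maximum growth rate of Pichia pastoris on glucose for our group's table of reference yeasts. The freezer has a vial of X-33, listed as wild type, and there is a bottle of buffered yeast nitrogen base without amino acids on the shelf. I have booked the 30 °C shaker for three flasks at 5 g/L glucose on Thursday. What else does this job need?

I can't take that listing literally. X-33 has a defective His4 (C557G), so in this medium I could be timing its histidine synthesis and getting too low a rate. I'll put 40 mg/L filter-sterilized L-histidine in both the preculture and the flasks, fit ln(OD) against time during exponential growth, and confirm that 80 mg/L is no faster. That gives me the maximum for X-33. It also inherited over 70 other mutations from GS115, which histidine won't fix, so I'll order the ancestor, Y-11430 (CBS7435), for the table's wild-type entry.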